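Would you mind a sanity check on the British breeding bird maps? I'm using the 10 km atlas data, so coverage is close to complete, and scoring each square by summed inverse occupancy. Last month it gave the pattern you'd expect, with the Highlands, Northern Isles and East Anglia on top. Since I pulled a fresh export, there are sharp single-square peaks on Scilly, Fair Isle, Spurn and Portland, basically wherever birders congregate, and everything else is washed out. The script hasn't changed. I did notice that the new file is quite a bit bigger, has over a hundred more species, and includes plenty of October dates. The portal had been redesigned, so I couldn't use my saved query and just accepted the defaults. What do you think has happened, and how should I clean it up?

Your new export almost certainly includes non-breeding records. Those four sites are famous for migrants and vagrants, October is peak season, and a vagrant seen in one square scores the maximum of 1, while a breeder in 1,000 squares adds only 0.001 to each. A hundred or so such species would easily swamp the real pattern.

The cleanest fix is to export again with the filters set explicitly.

- Select the breeding atlas dataset, with the same years and geographic extent as before, since the defaults may include winter or casual records.
- Filter on breeding evidence. Probable and confirmed is a sensible choice for rarity scoring, but include possible if last month's file did. Exclude birds coded as flying over, migrating or summering without breeding.
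- Check that subspecies, hybrids, aggregates and escapes are treated as before, because each can count as an extra rare species.

I wouldn't rely on dates alone. An April to July window still admits spring vagrants, and can lose valid records of early or late breeders such as crossbills.

To confirm the diagnosis, list the species found only in the new file and look at the top contributors on Scilly and Fair Isle. I'd expect birds like Yellow-browed and Pallas's Warblers. After filtering, recalculate occupancy from scratch, because passage and winter records also inflate the ranges of scarce breeders such as Redwing and Whimbrel, which drains weight from the north. For the same reason, simply trimming to the old species list won't fully restore the map.

If the portal no longer provides breeding evidence, use last month's file if you kept it, or request the breeding dataset from the BTO. You should end up close to the old species count, with the Highlands, Northern Isles and East Anglia back on top. Fair Isle may still score well on its real breeders. Once it matches, put the filters in the script, along with a check that stops the run if the species count jumps.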